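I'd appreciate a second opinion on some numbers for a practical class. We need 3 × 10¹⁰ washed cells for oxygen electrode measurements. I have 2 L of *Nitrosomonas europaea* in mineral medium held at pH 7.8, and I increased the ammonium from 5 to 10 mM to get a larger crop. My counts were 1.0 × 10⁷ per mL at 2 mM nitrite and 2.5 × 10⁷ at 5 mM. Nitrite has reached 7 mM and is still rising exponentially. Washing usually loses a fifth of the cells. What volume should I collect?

Collect about 1.1 L, using nitrite to estimate density in the usual way.

Raising ammonium can make that estimate misleading in pyruvate-dependent archaea such as *Nitrososphaera viennensis*. They rely on pyruvate to destroy peroxide, and unless it is scaled to at least half the molar ammonium, their numbers can level off while nitrite accumulates. Your organism, however, is *Nitrosomonas europaea*, a bacterium that has its own catalase and grows without an added scavenger. It has no pyruvate supply to exhaust, so keep your medium as it is.

1. Take the slope from your counts. An increase of 1.5 × 10⁷ cells per mL across 3 mM gives 5 × 10⁶ per mL for each mM.
2. Extend the line by 2 mM to today's reading, which gives 3.5 × 10⁷ cells per mL.
3. Allow for washing. At 80% recovery, each milliliter delivers 2.8 × 10⁷ cells.
4. Divide 3 × 10¹⁰ by that figure to get about 1,070 mL, and round up.

Harvest while ammonium remains, so that the students receive active cells.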